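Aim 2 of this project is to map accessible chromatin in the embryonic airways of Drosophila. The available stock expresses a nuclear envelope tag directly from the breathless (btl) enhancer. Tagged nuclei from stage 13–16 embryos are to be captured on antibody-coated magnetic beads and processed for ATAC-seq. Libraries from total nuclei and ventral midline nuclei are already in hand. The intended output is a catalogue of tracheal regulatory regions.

We will first replace btl as the sole basis for capture. Beads bind tagged nuclei regardless of origin, and btl activity reaches amnioserosa, lateral ectoderm and endoderm, whose peaks would survive a midline filter. Because that pattern is documented for only one reporter, we will stain our stock alongside candidate replacements, examining entire embryos at high gain at every collection stage. A replacement will pass only if qPCR on captured nuclear RNA shows tracheal markers enriched well above markers of those tissues and midline. Otherwise, peaks will be reported as belonging to tag-positive nuclei.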